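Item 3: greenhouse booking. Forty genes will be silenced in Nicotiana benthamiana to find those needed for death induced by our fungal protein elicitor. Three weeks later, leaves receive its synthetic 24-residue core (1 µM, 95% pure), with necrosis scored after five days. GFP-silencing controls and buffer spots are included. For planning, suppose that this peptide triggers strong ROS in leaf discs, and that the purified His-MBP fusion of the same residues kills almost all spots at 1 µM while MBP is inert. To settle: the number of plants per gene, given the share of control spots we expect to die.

The number of plants depends on how reliably control spots die, and the near-complete killing belongs to the His-MBP fusion. The free peptide is known only to trigger ROS. That burst occurs within minutes in discs bathed in solution, and many elicitors produce it without ever killing tissue.

MBP is there for solubility and purification, but it also attaches some 40 kDa to a peptide of under 3 kDa. It may shield the residues from apoplastic proteases, slow their escape from the spot, or support an active conformation. The inert MBP control shows that the carrier cannot kill alone, while leaving open whether the peptide needs it. Equal starting concentrations therefore need not give equal exposure, and a single infiltration of free peptide risks producing little necrosis. If so, no number of plants would rescue the screen.

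Synthesis adds truncated products and counterions, but at 1 µM and 95% purity these are unlikely to be toxic, and the ROS response indicates that active material is present. Infiltration wounds the leaf, which the buffer spots account for. The silencing vector can alter defence responses, which the GFP controls account for, although it is a reason to plan on somewhat less than complete killing.

No death rate can thus be assigned to the peptide, whereas about 85 to 90% is a reasonable planning figure for the fusion. Spots on one plant share its silencing efficiency, so the plant is the replicate. Assuming a standard deviation between plants of 25 percentage points, six plants per group give a standard error of about 14 points on a difference. A fall from 90% to 30% would then be about four standard errors, enough to find strong requirements among forty genes.

The booking should be for six plants per gene, with several spots each, challenged with the 1 µM fusion in place of the synthetic peptide and with MBP as the matching negative spot. Including twelve GFP controls, that comes to 252 plants.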